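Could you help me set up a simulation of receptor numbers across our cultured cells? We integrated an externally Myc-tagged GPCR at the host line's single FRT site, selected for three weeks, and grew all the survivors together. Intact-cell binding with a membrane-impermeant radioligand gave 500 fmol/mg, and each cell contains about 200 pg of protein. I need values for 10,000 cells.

Your mean is 0.602 × 500 × 200, or about 60,000 receptors, but the distribution is unknown. Survivors sharing an FRT site can, for some receptors, range from undetectable to very high expression.

Run flow cytometry on chilled, live, Myc-stained cells with a parental control. Resample the background-corrected signals, negatives included, scaled to that mean.

Until then, hold the mean constant and stress-test 0%, 25% and 50% negatives, with coefficients of variation of 0.35 to 1.5 among expressers. If conclusions differ, staining is essential. Settle on a narrow distribution only after seeing one tight positive peak.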